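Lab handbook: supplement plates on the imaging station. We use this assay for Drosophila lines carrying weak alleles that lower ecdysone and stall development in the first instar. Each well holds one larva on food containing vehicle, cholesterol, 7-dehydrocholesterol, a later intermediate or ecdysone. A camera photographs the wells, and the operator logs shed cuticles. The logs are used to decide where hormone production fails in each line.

1. Log each larva's furthest instar, and judge every precursor against ecdysone by the fraction reaching third instar. Surplus substrate can drive weakened enzymes enough for one molt in most animals, so outperforming vehicle at the first molt locates nothing.
2. Keep cholesterol wells running, because only essentially normal development implicates sterol supply.
3. Arrange results in pathway order, because the shape guides diagnosis. An abrupt rise to full rescue brackets the last limiting step, while a steady climb suggests widespread weakness.
4. Check ring gland enzyme transcripts, since unequal dosing can also produce a climb.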